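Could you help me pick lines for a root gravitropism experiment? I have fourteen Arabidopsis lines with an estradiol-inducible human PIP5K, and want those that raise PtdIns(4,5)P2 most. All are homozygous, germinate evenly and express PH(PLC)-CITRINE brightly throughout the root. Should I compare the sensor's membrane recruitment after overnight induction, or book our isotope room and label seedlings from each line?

Transgene silencing is the usual fear with a reporter, but your bright roots dispose of that.

I'm more concerned that the imaging asks for two events, making a product and capturing it with a probe, when you care only about the first. Any test with such an added condition scores real activity as absent when the condition fails. Vaccine titrations read by cell damage have this weakness: cells can be infected yet look nearly normal, so the count comes out low.

For you, the added condition is that PH(PLC) binds the new lipid. In Arabidopsis roots it can remain cytosolic while a human PIP5K raises PtdIns(4,5)P2 enormously. Nobody knows why, though competing proteins or rapid turnover might explain it. You could throw out your best gravitropism material.

So book the isotope room, and sort all fourteen by their lipids. Use at least three replicates of three six-day-old seedlings, induced and mock-treated, alongside the parent. Label each sample for about 20 hours with 10 µCi of ³²P-orthophosphate, separate the extracts by thin-layer chromatography, and phosphorimage. Keep lines whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response, with normal mock levels. For supporting images, introduce the PtdIns4P sensor PH(FAPP1) in another colour, and look for its loss from the plasma membrane.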